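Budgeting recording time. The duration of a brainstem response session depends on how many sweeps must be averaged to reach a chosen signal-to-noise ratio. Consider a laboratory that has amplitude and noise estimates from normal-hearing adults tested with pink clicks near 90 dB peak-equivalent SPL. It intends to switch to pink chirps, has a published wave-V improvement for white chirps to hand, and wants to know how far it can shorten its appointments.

The white-chirp figure would probably leave sessions too short. Loud chirps shrink basal responses, apparently by staggering the low- and high-frequency drive to the same place. Pink spectra increase that loss without improving the percentage apical gain, so wave V benefits only modestly and wave I scarcely at all. Because the sizes are uncertain, pilot pink clicks and chirps of equal energy at the intended level. With noise unchanged, multiply the current sweep count by (click amplitude/chirp amplitude)², separately for each wave, and budget for the larger count.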